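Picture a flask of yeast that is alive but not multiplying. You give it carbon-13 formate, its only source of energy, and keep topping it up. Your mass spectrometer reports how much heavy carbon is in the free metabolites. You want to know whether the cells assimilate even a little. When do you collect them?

Collect at about 24 hours, or sooner if formate measurements at each top-up show consumption dropping sharply. Waiting feels safer, but these pools can lose label while you are still feeding. The cells probably starve on such meagre fuel, and unlabelled carbon from their own biomass replaces the tracer. By day three, expect weaker labelling in most metabolites, though methionine may be spared. The evidence for that timing is limited, so take a later sample too and check the decline yourself. Growing cells, or cells with another fuel, may behave differently.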